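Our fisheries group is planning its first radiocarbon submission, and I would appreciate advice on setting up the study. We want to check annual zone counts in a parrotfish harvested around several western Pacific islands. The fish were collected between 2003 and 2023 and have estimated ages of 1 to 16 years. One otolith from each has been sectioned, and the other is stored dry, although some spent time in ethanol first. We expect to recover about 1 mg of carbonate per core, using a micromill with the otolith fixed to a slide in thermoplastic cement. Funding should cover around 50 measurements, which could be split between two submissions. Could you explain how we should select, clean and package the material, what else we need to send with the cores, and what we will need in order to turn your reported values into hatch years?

Secure a regional reference curve first. Your fish hatched during the post-bomb decline, roughly 2‰ a year, so individual hatch years will be uncertain by a few years, but the set can test for ageing bias.

- Select about 15 juveniles across collection years and islands as references, 30 adults favouring the oldest, and five repeats. Adult otolith edges, dated to the midpoint of the growth removed, can replace missing juveniles. Send 15 samples first to check yields and island differences.
- Earlier hatch years will need a published coral or otolith record. Check its level and slope against your references over shared years, since neither a tight fit nor its location tells you its offset. A curve 4‰ high makes fish look two years younger.
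- Mill cores within first-year growth, keeping clear of the cement, which can carry old carbon. Recover solid cores if possible, remove cement with its recommended solvent, sonicate in ultrapure water and dry. Ethanol storage is rarely a problem after thorough drying.
- Pack weighed cores in labelled glass vials. Confirm small-sample precision with us beforehand, since 1 mg yields only about 120 µg of carbon.
- Include radiocarbon-free and known modern carbonate, two or three of each, mounted and milled identically at 1 mg, to measure preparation contamination. Reduce adult numbers if the budget requires.
- Send IDs, masses, capture dates, locations, treatments and any history of carbon-14 tracer use in your facilities.

Convert our fraction modern results to the reference's convention, then estimate formation year from the curve, including both uncertainties. Subtract the core's midpoint age, about six months for first-year cores, to obtain hatch year.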